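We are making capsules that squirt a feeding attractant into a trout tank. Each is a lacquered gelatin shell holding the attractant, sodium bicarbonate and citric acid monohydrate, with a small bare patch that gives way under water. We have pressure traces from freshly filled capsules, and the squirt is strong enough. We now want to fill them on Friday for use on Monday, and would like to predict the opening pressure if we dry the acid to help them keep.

Consider how a trace ends. After a lag L, pressure climbs at roughly a rate r, so P(t) = r(t − L). Meanwhile, the wet patch appears to soften, so the pressure it can hold, S(t), falls. It opens at the time T when

r(T − L) = S(T).

Lengthening L or reducing r delays that meeting. Since S is falling, the recorded peak, S(T), must then be lower.

Lacquer admits little water, so the monohydrate's own water helps drive the reaction. Drying removes it and pushes T later. Expect to lose over half the pressure, even with the same amount of reactants.

For a weekend, therefore, remove moisture from the surrounding air. Combine 1.2 parts bicarbonate with one part undried acid by mass. Mix, fill and seal at 15–19% relative humidity, and heat-seal into foil pouches in that atmosphere. Keep them at room temperature without desiccant, since cold and desiccant embrittle shells.

Monday's capsules should fire more slowly but about as hard, so the model is only approximate. Check it by recording five fresh and five stored capsules in tank water.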